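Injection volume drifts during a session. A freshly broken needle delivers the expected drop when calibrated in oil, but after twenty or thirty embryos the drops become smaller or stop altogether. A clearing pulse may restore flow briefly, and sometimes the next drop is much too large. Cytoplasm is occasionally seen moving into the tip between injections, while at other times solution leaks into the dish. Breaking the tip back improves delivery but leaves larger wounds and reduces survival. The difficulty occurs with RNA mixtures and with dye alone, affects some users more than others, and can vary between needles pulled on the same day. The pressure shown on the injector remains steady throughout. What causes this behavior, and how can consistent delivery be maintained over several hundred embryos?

The likeliest cause is incorrect balance pressure, compounded by clogging. Too little pressure between pulses lets capillary action draw in cytoplasm, which plugs the tip, while too much causes leakage. Clearing dislodges the plug, so the next drop can be oversized, especially if settings were raised to compensate. The gauge shows pressure rather than flow, and differences in tip opening explain much of the variation between needles and users.

Set the balance for every needle, using dye with the tip in injection medium. Raise it until dye just seeps out, then back off until it barely stops. If adjustment has no effect, check the holder gasket and tubing for leaks. If your injector lacks balance control, use finer tips and minimize time inside embryos.

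Spin solutions at full speed for five to ten minutes and load from the top. Break tips at an angle against a graticule, aiming for roughly 10 µm for frog or fish embryos. Start around 10 to 20 psi and adjust volume by pulse duration. Keep the tip submerged during pauses, because it dries quickly.

Recalibrate in oil every 25 to 50 embryos and after any clearing or rebreaking (a 124 µm drop is 1 nl). Replace needles that clog repeatedly, and have struggling users try a needle set up by a successful colleague to separate preparation from handling.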